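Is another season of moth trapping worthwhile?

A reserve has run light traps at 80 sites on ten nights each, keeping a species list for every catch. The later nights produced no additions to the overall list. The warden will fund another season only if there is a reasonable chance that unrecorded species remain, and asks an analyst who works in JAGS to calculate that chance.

The decision rests on Pr(N > observed count), where N is true richness. Append all-zero species and write N = Σw, with inclusion w ~ Bernoulli(Ω), site presence z ~ Bernoulli(wψ), and nightly capture y ~ Bernoulli(zp).

An occupied site yields a record with probability 1 − (1 − p)^10. A real species therefore eludes all sites with probability

m = [1 − ψ(1 − (1 − p)^10)]^80.

Average m over a pilot fit's community distributions. Values above about 0.15–0.20 generally bring adequate mixing but wide, often inflated estimates. Values near zero, with Ω ~ Beta(0.001, 1) in JAGS, bring the slowest indicator mixing and the worst R-hat for N, sometimes infinite.

The model suggests a reason, though it is untested: w can leave 1 only when all 80 z values are zero, which is rare for a widespread species.

Simply counting draws above the observed total could thus reflect where chains stalled. Initialize w differently across chains, compare their traces and probabilities, and check hyperparameters separately. If sticking persists, as it may despite longer runs, tell the warden that the probability is unreliable.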